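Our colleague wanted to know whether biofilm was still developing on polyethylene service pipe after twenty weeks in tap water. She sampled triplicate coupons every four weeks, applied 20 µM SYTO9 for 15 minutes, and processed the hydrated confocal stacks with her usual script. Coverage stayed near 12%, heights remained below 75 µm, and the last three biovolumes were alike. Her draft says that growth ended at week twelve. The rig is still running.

Most reviewers would first check the error bars and test the late slope. Neither step can expose a bias common to every coupon. Clusters in films this thin can stain around the edge alone, so voxel totals may hold steady through a severalfold gain in cells. Coverage and maximum height are unreliable substitutes.

She should reopen each date's stacks and cut XZ and YZ planes through the bulkiest clusters. If these show shells, her values are lower bounds. She should also report volumes with the outlines filled slice by slice, acknowledging that this may count genuine holes.

The decisive evidence must come from split coupons at the next several samplings. One piece goes to the microscope. The other is sonicated for about three minutes in filtered, dechlorinated water, scraped, and rinsed. The combined liquid provides flow cytometric counts and intracellular ATP (total less 0.1 µm filtrate), each multiplied by liquid volume and divided by piece area. Increases in both would mean growth continues. Meanwhile, her draft should call the trend unresolved.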